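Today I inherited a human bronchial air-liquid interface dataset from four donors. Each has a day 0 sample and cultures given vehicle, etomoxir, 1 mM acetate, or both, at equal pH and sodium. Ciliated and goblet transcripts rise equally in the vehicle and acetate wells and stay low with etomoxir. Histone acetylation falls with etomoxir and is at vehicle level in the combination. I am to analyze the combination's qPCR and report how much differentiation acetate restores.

A rescue like this misleads when the supplement blocks differentiation by itself. Acetate or citrate can do that at 5 mM in mouse airway cultures despite pH adjustment, possibly by feeding back on fatty acid oxidation. The evidence is slim and labs' experiences vary, so the thing to check is how the supplement behaves in the cells at hand. Our acetate wells differentiate just like vehicle. That problem is absent, and I can do the ordinary analysis.

First, I will check that the reference genes are stable and put normalized expression on a log scale. Comparing vehicle with day 0 gives me the normal induction of each marker.

Second, I will take the means for vehicle (V), etomoxir (I), and the combination (B). The fraction rescued is (B − I)/(V − I). Zero means no recovery, and one means complete recovery. Because acetate alone matches vehicle, that whole range is available.

Third, I will repeat the calculation within each donor and plot all four values with an uncertainty interval. Donors are my independent replicates, so duplicate wells get averaged. I will keep ciliated and goblet markers separate, since they need not recover together.

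Fourth, I will read those fractions beside the histone data. Restored acetylation indicates that acetate reached the pool serving the cytosol and nucleus. Substantial marker recovery would therefore support a shortage there as a contributor to the defect. Little recovery, if precisely estimated, would argue that refilling this pool is insufficient and would send me toward other outputs of fatty acid oxidation, such as glycosylation. A partial recovery would leave room for both.

Finally, I will write up the estimates, noting that they describe transcripts and do not settle the role of mitochondrial acetyl-CoA. The existing data are enough for this question, so I can start calculating now.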